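A cleanup step removes target along with waste whenever the target's chemical state sends it the wrong way. When river water passes through a sorbent cartridge at natural pH, most metal-carrying organic molecules are charged and escape capture. Acidifying first retains more of them. The treatment before a separation thus governs what is left to measure.

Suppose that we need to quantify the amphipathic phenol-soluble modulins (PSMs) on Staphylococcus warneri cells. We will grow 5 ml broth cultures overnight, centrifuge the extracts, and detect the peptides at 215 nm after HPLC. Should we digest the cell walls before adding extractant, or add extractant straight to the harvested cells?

Digestion, like the choice of pH, changes the sample just ahead of a separation. Our discarded pellet corresponds to the cartridge's outflow, and peptide bound to it would make the cells seem poorer in PSM than they are. Acidification is not the lesson to borrow, because the suspected trouble here is adsorption to released proteins or lipids.

In S. aureus, limited evidence shows that lysis before CHAPS extraction yields less PSM than washing intact cells. Suspect the same in S. warneri, choose direct extraction, and verify it.

1. Vortex intact cells in 300 µl of 6 M guanidine hydrochloride for 10 minutes.
2. Spin at about 20,000g for 5 minutes and keep the supernatant.
3. Once, compare intact and lysed portions of one pellet in 2% CHAPS, with and without a peptide spike added before spinning.
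4. Report washes as extractable surface PSM, and never report cleared lysates as totals.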